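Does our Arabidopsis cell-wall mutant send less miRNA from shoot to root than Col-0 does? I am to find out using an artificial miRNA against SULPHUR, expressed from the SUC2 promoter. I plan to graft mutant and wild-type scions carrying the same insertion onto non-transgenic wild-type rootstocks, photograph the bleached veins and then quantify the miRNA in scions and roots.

A wall mutant combined with SUC2 makes me pause for a moment. The pectin mutants *pmr5* and *pmr6* move material poorly between leaf cells, yet their vein halos only shrink and remain easy to see. If I were hunting for local movement defects by looking at leaves, I would express the miRNA in the epidermis from ATML1 and look for partly regreened blades.

My measurement, though, is RNA arriving in a rootstock. That is long-distance transport, and it calls for a source that feeds the phloem. SUC2 is active in companion cells, and the artificial miRNA made there crosses graft unions. The ATML1-driven version doesn't cross detectably, so switching would leave me without a signal even in the wild-type controls.

The photographs will simply record that the reporter is active. I'll remove any grafts whose scions sprout their own roots, harvest well below the union and compare root miRNA between the two groups, taking scion abundance into account. SUC2 suits this question, and I'll sow for grafting as planned.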